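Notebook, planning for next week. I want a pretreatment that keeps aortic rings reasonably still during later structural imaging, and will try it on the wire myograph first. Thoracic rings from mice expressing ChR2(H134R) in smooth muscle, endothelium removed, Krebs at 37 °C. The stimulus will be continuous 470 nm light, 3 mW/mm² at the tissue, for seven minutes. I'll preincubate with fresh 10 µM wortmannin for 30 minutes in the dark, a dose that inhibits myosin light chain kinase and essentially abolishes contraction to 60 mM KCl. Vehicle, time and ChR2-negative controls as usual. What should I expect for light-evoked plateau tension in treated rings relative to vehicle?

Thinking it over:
The answer depends on whether light can reach the contractile machinery by a route that KCl cannot. ChR2 depolarises the muscle, L-type channels open, and calcium-calmodulin activates myosin light chain kinase. That is essentially the KCl pathway. The channel admits a little calcium itself, but this calcium needs the same kinase to produce force, so it offers no way around the block.

Could the inhibition fade during the seven minutes? Wortmannin has a limited life in warm buffer, and I am delivering about 1.3 J/mm², which would matter for a drug that absorbed blue light strongly. However, wortmannin absorbs mainly in the ultraviolet, and after thirty minutes with fresh solution the kinase should be inhibited essentially irreversibly. Losing free drug would not restore activity, and the cells cannot make much new enzyme that quickly. I have no good reason to expect tension to escape under 470 nm light.

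A sustained stimulus also gives calcium sensitisation time to develop. Rho kinase can restrain myosin phosphatase and let other kinases slowly build some force. But sustained KCl depolarisation recruits that pathway too, and this dose essentially abolishes its contraction. That leaves room for a small residual creep, hardly a normal plateau.

Then there is what the light does independently of ChR2. Blue light can relax vascular muscle even without endothelium, and might warm it slightly, although the bath should carry most of that heat away. Photorelaxation could shrink the vehicle plateau and make my ratio noisier, but it would not create force in treated rings. The ChR2-negative controls already cover direct effects on baseline tension.

I expect the light-evoked plateau to be nearly abolished, probably around a tenth of vehicle or less, measured above the passive preload, and to stay that way for the full seven minutes. I am confident about strong suppression and less sure of the exact residual. I will run the myograph experiment as written.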